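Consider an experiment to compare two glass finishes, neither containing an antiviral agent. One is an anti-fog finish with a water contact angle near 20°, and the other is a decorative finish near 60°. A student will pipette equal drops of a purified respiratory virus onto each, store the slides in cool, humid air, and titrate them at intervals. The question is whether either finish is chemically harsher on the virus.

A quick reading would probably give chemistry too much credit. Expect infectivity to disappear roughly five to ten times sooner on the anti-fog finish, but drops also spread farther there, and on plain glass, thinner coverage alone shortens survival. Spreading likely accounts for some of the difference, though drying speed or chemistry could account for much of it.

Photograph the drops beside a scale and report density: concentration × volume / wetted area. Repeat with a low-risk surrogate, using both equal drops and concentrations adjusted to equalize density. Attribute to drying or the finish only the gap that remains at equal density and equal recovery just after drying.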